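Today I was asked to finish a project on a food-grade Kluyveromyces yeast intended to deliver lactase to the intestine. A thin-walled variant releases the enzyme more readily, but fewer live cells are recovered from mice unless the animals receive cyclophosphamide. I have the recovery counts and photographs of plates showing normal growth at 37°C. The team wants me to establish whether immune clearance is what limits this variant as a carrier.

Most people would test the strain-by-drug interaction and credit immunity. But cyclophosphamide can cool mice about 1°C, and my variant might fail near their nightly 38°C peak, giving the same interaction. I will measure variant-to-parent growth-rate ratios from 36 to 39°C and log core temperatures around the clock. If cooler conditions favour the variant, I will warm dosed mice to control temperatures and see whether rescue vanishes. That check matters because the cooling explanation is only tentative. Surviving rescue could still reflect changes in gut lining or microbiota.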